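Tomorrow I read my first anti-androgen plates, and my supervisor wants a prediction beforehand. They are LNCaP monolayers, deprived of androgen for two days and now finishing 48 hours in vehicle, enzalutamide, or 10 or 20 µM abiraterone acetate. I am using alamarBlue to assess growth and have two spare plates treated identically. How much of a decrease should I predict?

Predict an increase, probably larger at the higher abiraterone acetate dose, with little change in cell number. Both drugs can make androgen-deprived cells reduce more dye even as DNA and ATP stay put or edge downward. Controls lacking cells will not expose this.

Use one spare plate for DNA and the other for ATP. Convert all blank-corrected readings to fractions of your androgen-deprived vehicle, and judge growth from DNA. Relative fluorescence divided by relative DNA gives the inflation factor. Take its size from your own repeats, as the existing evidence is limited.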